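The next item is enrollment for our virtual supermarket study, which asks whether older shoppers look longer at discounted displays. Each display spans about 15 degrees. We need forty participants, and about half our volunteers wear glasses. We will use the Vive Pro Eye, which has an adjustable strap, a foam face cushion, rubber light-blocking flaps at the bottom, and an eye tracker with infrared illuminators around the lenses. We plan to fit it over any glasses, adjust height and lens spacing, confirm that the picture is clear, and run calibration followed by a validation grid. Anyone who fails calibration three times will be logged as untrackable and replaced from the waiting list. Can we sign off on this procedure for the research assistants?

The displays span about 15 degrees, so a degree or two of error from spectacle lenses should hardly affect dwell times, and the validation grid will catch larger errors. I am less comfortable with the word untrackable. It assumes that three failures tell us something about the person's eyes, when they might reflect one bad fitting tested three times.

Some failures will be real. Drooping eyelids, strong prescriptions and lens reflections can all defeat infrared tracking in older people. But could something fixable survive our fitting checks? Wrong height or lens spacing should mostly be caught by the adjustments. Fogging is plausible inside a foam seal, but the participant would probably report a hazy picture.

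That leaves something that blocks the tracker while sparing the view. The illuminators sit around the lenses, outside the area the participant looks through, and the rubber flaps are flexible and close by. As the headset goes over glasses, the frames could catch a flap and fold it inward across the lower illuminators. The picture would still look clear, while the tracker would lose corneal reflections it needs. Repeating calibration would change nothing, and the assistant would naturally blame the glasses.

I am inferring this from the layout, and I cannot say that it will be more common than optical interference. Still, nothing in our procedure separates the two, and half our volunteers are exposed to the risk. The waiting list would get us to forty, but we could discard many usable people and end up with a sample of older shoppers unusually short of glasses wearers. Having them remove their glasses would be no solution, since they need to read the discounts.

I will sign off with an amended fitting instruction. For anyone wearing glasses, the assistant should look from below and make sure the flaps are folded outward, clear of the frames and lens rims, then remove and refit the headset the same way after any failed calibration. Only failures after that fitting will count toward exclusion.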